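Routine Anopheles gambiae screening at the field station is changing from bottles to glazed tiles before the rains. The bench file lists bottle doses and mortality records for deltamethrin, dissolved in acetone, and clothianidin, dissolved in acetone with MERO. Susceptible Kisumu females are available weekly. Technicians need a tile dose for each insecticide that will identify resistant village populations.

1. Convert deltamethrin by area and verify it on Kisumu, because plain-acetone coatings behave similarly in both formats.
2. For clothianidin, set MERO first, starting at 2000 ppm with MERO-only controls, because tiles magnify its influence on potency.
3. Calibrate on Kisumu using fivefold dilutions spanning 500 to roughly 0.006 mg/m². Insecticides requiring MERO may be 10–200 times weaker on tiles, so copied doses can mimic resistance.
4. Confirm the curve on new batches and retain bottles for reporting, because supporting data are scarce and tile doses remain provisional.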